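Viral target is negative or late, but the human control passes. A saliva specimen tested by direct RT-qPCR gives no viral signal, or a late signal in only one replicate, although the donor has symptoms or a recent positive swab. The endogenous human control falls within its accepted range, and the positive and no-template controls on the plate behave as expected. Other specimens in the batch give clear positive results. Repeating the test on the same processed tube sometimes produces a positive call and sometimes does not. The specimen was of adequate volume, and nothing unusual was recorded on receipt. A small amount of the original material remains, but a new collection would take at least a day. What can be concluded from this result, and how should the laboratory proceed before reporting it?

The result is inconclusive and should not be reported as negative. Intermittent detection most likely reflects viral RNA near the detection limit, where some aliquots contain amplifiable copies and others do not. Partial inhibition, including from resuspended saliva debris, or RNA degradation could contribute, and trace contamination is also possible. The human control does not exclude these, because it is abundant and may amplify from DNA.

1. Request a new specimen now, preferably a swab, so that confirmation is not delayed.
2. Check that the late curves are truly exponential and whether strong positives were in neighbouring wells.
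3. Stop repeating the processed tube. Extract the remaining original saliva, ideally 140 to 200 µL eluted in about 50 µL, alongside a blank and with a spiked RNA control. Test in duplicate, using a second viral target if available.
4. If the cause matters, spike control RNA into reactions containing processed sample or water. A delay of more than about two cycles with the sample suggests inhibition or RNase activity. If processed tubes are mixed just before pipetting, try letting them settle for at least five minutes and drawing only the upper liquid. This does not help in every lab or specimen, so compare mixed and settled spiked salivas before adopting it.

Report detection if the extract meets the assay's positive criteria. If it is negative with valid controls, report not detected, noting any earlier signal and that low-level infection remains possible. If results stay discordant or there is too little to extract, report inconclusive and await the new specimen. Meanwhile, none of this overrides a recent positive swab.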